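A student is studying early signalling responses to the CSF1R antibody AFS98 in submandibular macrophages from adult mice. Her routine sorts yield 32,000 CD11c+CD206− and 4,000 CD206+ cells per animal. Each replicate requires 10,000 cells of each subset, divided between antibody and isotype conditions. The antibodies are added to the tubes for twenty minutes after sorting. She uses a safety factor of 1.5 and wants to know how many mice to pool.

Question 1. What error would come from seeing "AFS98" and immediately discounting the yields?

It would greatly inflate the animal order. Assuming 5% retention would leave 200 CD206+ cells per mouse and call for seventy-five mice per replicate, to cover a loss that cannot occur before this sort.

Question 2. When is such an allowance needed, and does it apply here?

It is needed when mice receive the antibody before tissue collection. Brief dosing markedly depletes CD11c+ cells, while CD206+ results vary between labs from relative sparing to heavy loss. Anyone dosing animals should therefore budget for losing both and check each with pilot counts. Here, the cells first meet the antibody after they have been sorted, so her routine yields apply directly.

Question 3. How many mice does she need?

Her target is 10,000 × 1.5, or 15,000 cells per subset. One mouse covers the CD11c+ cells. For CD206+ cells, 15,000 ÷ 4,000 is 3.75, which rounds up to four. She should pool four mice per replicate and proceed without a depletion pilot.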